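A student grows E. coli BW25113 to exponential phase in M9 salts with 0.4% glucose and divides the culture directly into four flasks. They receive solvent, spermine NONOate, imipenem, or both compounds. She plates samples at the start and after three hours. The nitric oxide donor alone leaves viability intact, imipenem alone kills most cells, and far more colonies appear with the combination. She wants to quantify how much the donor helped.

Question 1: When can this assay understate protection by nitric oxide?

Answer: It can do so in rich broth, where enteric bacteria apparently retain enough proton motive force to be killed despite inhibited respiration.

Question 2: Does that concern apply here?

Answer: It does not, because her cells were grown and treated in minimal glucose medium. She can analyze the counts as they stand.

Question 3: What should she report?

Answer: She should calculate survival as final CFU / initial CFU, then report log10(combined survival / imipenem-only survival) as protection in M9 glucose.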